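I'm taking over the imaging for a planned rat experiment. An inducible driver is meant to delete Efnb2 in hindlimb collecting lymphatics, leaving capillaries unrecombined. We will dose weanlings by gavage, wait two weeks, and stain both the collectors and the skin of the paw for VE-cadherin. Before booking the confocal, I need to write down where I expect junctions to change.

The boundary of this deletion falls partway along a flow path. Fluid has to cross that boundary, so the cells before it depend on the performance of the cells beyond it. Damage could therefore spread further than recombination does.

Paw capillaries empty into the limb collectors. If I write "collectors only" and image accordingly, I may underestimate the phenotype, or dismiss odd capillaries as bad staining.

In young mouse ears, collector deletion of this gene leaves untargeted capillary buttons disorganized within two weeks, with no extra stress, probably because drainage suffers. I can't assume the same severity or timing in rats. My prediction is that if collectors are badly disrupted, paw buttons may be irregular too. That would also mean a pan-lymphatic knockout couldn't tell us whether capillaries need the gene themselves.

I'll book time for both segments and use identically dosed control littermates to set button length, spacing and orientation. I'll also request a reporter, an earlier harvest and a tracer injection. If the indirect explanation holds, these should show unrecombined capillaries, collector damage preceding theirs, and slowed clearance from the paw.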